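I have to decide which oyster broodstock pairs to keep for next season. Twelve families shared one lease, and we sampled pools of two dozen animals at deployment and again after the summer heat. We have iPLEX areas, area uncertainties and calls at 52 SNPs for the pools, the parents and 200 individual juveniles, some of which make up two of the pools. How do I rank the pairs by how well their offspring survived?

The usual route takes raw peak ratios and corrects for heterozygote imbalance, but spurious area at absent alleles then passes for real DNA. That can flatter a family that mostly died.

Start by reducing every area by its own uncertainty, giving x for allele A and y for B. Omit assays with x + y under about 3, zero any negatives left, and find p = atan2(y, x)/(π/2) in radians. This can draw homozygotes together while hardly disturbing heterozygotes. Better rankings are unproven, so inspect clusters both ways and check your two known pools, particularly their rare alleles.

Next, anchor each SNP at its observed AA, AB and BB means, representing frequencies 0, 0.5 and 1. Interpolate pools linearly and clamp beyond the anchors. A homozygote mean can fall a quarter of the scale short, which heterozygote correction cannot mend.

Fit those frequencies to parental means by nonnegative least squares, weighting by the squared Welch t between bracketing clusters. Rescale shares to total one and rank pairs by final share over initial share. With 52 SNPs, treat close rankings as ties.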